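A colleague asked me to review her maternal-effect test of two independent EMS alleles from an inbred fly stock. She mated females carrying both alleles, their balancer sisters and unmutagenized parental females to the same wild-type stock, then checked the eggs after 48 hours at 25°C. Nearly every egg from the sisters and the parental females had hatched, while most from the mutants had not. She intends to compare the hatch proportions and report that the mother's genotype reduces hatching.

Her plan is sound, and she should go ahead.

Hatch counts become ambiguous when an inbred parent is itself subfertile. Its own losses can then hide a mutant's different defect, while balancer sisters mask recessive background problems and make the deficit look larger. The warning is a substantial disagreement between those controls. In that event, one stages timed embryos and compares genotypes with and without the background arrests.

Here, nearly all the parental eggs hatched, just as the sisters' did. There is no appreciable background loss to separate out, and either control gives the same answer. Staging and exclusion are unnecessary for her claim.

I would finish the analysis in the ordinary way.

1. She should confirm that she has about 300 to 400 eggs per genotype, preferably from several independent cages, and keep the counts for each cage separate.

2. She should calculate each hatch rate as one minus the number unhatched divided by the number laid. Every egg stays in the denominator.

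3. She should present the two controls side by side, so that readers can see their agreement.

4. She should compare genotypes by logistic regression of hatched versus unhatched, allowing for variation among cages. If she tests all three pairs, she can check the ordered P values, lowest first, against 0.0167, 0.025 and 0.05, going no further once one fails.

5. She should give the mutant's deficit against each control in percentage points, with confidence intervals.

Her design already deals with the other usual objections. The two independent alleles should complement unrelated induced mutations, and the wild-type fathers give every embryo a working copy of the gene.

She can report reduced hatching due to maternal genotype. The counts do not say whether the eggs went unfertilized or died during development, so microscopy would be useful if she later wants to identify the mechanism.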